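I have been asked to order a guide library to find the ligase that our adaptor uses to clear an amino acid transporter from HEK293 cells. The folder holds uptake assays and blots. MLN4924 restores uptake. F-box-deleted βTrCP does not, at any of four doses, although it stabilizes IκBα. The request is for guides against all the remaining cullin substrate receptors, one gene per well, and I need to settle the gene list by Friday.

The word "remaining" assumes that βTrCP has been excluded, and it hasn't. That construct can protect one substrate yet miss another dependent target at every dose tried. Simply putting βTrCP on the list won't be enough either, since its two paralogs could cover for each other in single-gene wells. We could run the whole screen and miss the answer.

Before ordering, I'll knock out βTrCP1 and βTrCP2 together, sequence every allele, and make a separate stable add-back of each. I can't assume they're equivalent, given that HIV-1 Vpu mostly uses βTrCP2.

For each line, I'll divide uptake without adaptor by uptake with it, at several transporter levels. A ratio that sinks toward one in the knockout and climbs with an add-back would identify the ligase we need.

I'll also run a ligase-binding mutant of the adaptor, if we have one. Its difference from wild type should disappear in the knockout, unless the mutation costs it other partners too.

The library gets ordered if the transporter is still cleared in a verified double knockout that rescues a known βTrCP target.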